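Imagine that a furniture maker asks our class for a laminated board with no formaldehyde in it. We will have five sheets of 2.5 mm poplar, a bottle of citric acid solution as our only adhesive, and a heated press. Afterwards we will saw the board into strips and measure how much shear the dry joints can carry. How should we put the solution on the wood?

With many glues you would wet both mating surfaces. Here, two equally treated faces delaminate severely, whereas a treated face bonds well to bare poplar. That failure rests on a brief observation, and nobody knows whether placement or the doubled acid causes it, so don't assume two half coats are safe. Spray four sheets on one side with 50% solution at about 134 g/m². Dry them, stack them treated side up, and put the bare fifth sheet on top. Press a trial board, check delamination and dry shear, and keep to one coated face per joint.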